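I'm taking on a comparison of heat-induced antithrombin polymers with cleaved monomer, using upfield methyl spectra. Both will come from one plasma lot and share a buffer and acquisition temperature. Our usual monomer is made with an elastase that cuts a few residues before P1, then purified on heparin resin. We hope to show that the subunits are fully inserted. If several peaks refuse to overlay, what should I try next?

My instinct would be to remake the polymer, but the yardstick is itself the product of a chosen treatment. If that treatment yields only an approximation of the state I want, the disagreement will survive any amount of work on the sample, and its persistence will make it seem real.

The elastase fixes where the inserted strand ends, so I'd be testing for full insertion against a shortened strand. In α-1-antitrypsin, the four residues missing after Glu-C cleavage shift methyls near the base of sheet A by up to about 0.3 ppm. I can only suspect the same in antithrombin, but it could lead me to call fully inserted polymers abnormal.

My next sample should be a reference cut at P1–P1′, however poor the yield. Antitrypsin needs chymotrypsin for this, at about 1:1.5 enzyme to serpin, and much is sacrificed as covalent complex. Antithrombin has arginine at P1, so I'd pilot thrombin instead, varying ratio and time and looking for free cleaved protein on a gel. I'd quench, remove complex and intact monomer, and check the site by mass spectrometry. Then I'd overlay the polymer on both references. If strand length is responsible, the stubborn peaks should fall into place against the P1–P1′ product.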